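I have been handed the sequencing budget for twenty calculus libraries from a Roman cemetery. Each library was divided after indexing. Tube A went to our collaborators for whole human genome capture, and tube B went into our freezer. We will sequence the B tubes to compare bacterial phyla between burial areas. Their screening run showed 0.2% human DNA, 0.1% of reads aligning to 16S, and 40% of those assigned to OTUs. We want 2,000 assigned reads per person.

The mention of capture makes me pause. When calculus reads come from a library enriched for the whole human genome, the fraction of 16S hits assigned to OTUs can be about half the shotgun value, although phylum proportions stay similar. Low human content, a steady 16S share, and longer human fragments would not rule that out.

But only the A tubes met the baits. The B tubes were separated beforehand, so they are ordinary shotgun libraries, and the screen measured the very material I will sequence. I can scale straight from it. Doubling the order would spend money on a loss these libraries never suffered.

First, I calculate the yield. Multiplying 0.001 by 0.40 gives 0.0004 assigned reads per read, or 400 per million.

Second, I divide the target by that yield. Reaching 2,000 takes five million reads per library, or 100 million for all twenty. I will add our normal allowance for quality filtering and uneven pooling.

Third, I will repeat the calculation with each library's own screening values, because preservation varies and an average can hide a poor sample. Those figures will set the pooling proportions.

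Fourth, I will look at duplication and estimated complexity, as I would before sequencing any ancient library more deeply. A library with few distinct molecules may never reach the target.

Fifth, I will process the full run with the same trimming, alignment, database, and OTU settings as the screen, so that the forecast applies. The extraction and library blanks will go through with the samples.

Finally, I will count assigned reads, confirm that 2,000 is a workable rarefaction depth, and compare phylum proportions between burial areas at equal depth.

I am requesting five million reads per library on average, plus the usual margin.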